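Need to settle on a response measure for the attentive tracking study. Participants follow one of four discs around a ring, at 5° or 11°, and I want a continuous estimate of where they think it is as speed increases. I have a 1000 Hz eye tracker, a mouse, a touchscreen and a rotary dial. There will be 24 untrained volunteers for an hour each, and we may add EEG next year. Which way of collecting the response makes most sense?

I'd use the mouse, with one report at the end of each trial. Have participants fixate while tracking for an unpredictable 2 to 4 seconds, blank all the discs, and let them click where the target last was. Constrain the marker to the ring and start it at a random angle. This needs little training and gives a continuous angular error at both eccentricities.

Use the tracker to enforce fixation within about 1.5°. Saccade endpoints make a poor readout here, because undershoot and timing errors grow with speed and masquerade as tracking errors. Keeping undershoot to about 15% would limit you to roughly 20°/s, or 0.6 rev/s at 5° and 0.3 at 11°, well below the attentional tracking limit. That ceiling doesn't apply to mouse reports with fixation held.

An hour allows about 20 practice and 360 test trials, or 36 per cell with five speeds and two radii. Pilot roughly 0.3 to 1.8 rev/s, and include a few single-disc trials to measure baseline bias. Balance rotation directions and sign errors along the motion. With evenly spaced discs, swaps cluster near 90° and 180°, so fit a mixture model to separate them from imprecision.

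The dial is an equally good end-of-trial option if you want minimal movement, and the best choice if you need a moment-by-moment trace, though motor limits then dominate at high speeds. The touchscreen is quick, but adds occlusion and arm movement. For EEG, keep the mouse and delay the marker by 500 ms, ideally starting now so the studies match.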